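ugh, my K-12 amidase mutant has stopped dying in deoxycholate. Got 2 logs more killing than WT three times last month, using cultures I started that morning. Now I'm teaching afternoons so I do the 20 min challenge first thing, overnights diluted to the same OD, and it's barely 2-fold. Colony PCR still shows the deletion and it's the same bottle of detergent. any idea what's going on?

My bet is growth phase. Diluted overnights are still stationary cells, which tolerate detergent much better, and amidase mutants are most vulnerable while dividing.

1. Test overnight and log-phase cultures of both strains side by side. For log phase, dilute at least 1:200 and grow to OD600 0.3 to 0.4. I'd expect your two logs back.
2. If log-phase cells also survive, suspect a suppressor, which your PCR would miss. Restreak the original freezer stock, test three colonies and compare chaining.
3. If those survive too, remake the deoxycholate solution and check the buffer pH.

To fit around teaching, subculture on arrival and challenge about two and a half hours later. Or leave serial dilutions growing overnight at room temperature and use whichever is in log phase, after checking that this reproduces the phenotype.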